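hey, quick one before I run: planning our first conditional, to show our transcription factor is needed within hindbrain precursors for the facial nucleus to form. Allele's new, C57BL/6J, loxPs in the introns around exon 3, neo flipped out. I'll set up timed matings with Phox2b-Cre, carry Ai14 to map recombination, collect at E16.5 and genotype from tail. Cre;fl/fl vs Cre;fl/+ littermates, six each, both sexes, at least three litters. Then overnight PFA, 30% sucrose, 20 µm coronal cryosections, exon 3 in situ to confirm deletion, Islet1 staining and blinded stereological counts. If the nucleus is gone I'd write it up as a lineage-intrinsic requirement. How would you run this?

Let's start with the allele and work towards the count. Before Cre acts, every cell in a fl/fl embryo already carries two modified copies. Removing neo eliminates the likeliest source of interference, but a loxP or residual FRT site can still disturb splicing or an intronic enhancer. Our Cre;fl/+ controls cover Cre toxicity, yet their wild-type copy would hide that defect. With an untested allele, we could mistake a body-wide shortage of the factor for a lineage-specific effect.

After recombination, a transcript lacking exon 3 might still make partly functional protein. That would mainly complicate a normal-looking result, so it hardly threatens your proposed conclusion. Germline or widespread recombination would matter more, but Ai14 and the exon 3 in situ in neighbouring tissue should expose it. Phox2b-Cre also reaches cranial sensory and autonomic ganglia. These are unlikely to govern the initial production of facial motor neurons, though the claim strictly applies to the Phox2b lineage.

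Then we come to the neurons themselves. They are born in rhombomere 4 and migrate through rhombomere 5 to settle in rhombomere 6. An empty site at E16.5 could mean that they were never made, died, stalled on the way or changed identity. They could even be in place with Islet1 switched off. Ai14 lets us see misplaced or Islet1-negative survivors in the coronal series, and the remaining explanations all fit a requirement for having a normal nucleus by that age, without identifying which step failed.

I would run it with one addition: take Cre-negative fl/fl littermates through the same in situ and counts, since your crosses should already produce them. If their expression and nuclei are normal while Cre;fl/fl embryos lose the nucleus, I would be fairly confident of a requirement within the Phox2b lineage. A defective floxed allele is unlikely, but the present comparison cannot exclude it.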